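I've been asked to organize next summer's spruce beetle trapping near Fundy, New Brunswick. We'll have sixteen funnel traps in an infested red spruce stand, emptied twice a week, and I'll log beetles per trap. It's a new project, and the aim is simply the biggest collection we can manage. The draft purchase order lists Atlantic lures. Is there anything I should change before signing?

A trap count arises when flying beetles follow an odour into the funnels, so my totals will depend on the bait as well as on the population. That makes the lure the line to examine.

The Atlantic formulation is frontalin, seudenol and terpenes. In infested stands in this province, red spruce included, MCOL with seudenol and terpenes collects several times more. It also spares most of the *Thanasimus dubius* predators I'd otherwise trap. Swapping to the Rocky Mountain product wouldn't close the gap.

I'm tempted to say the blend matches what eastern beetles make, but that's only a possibility. Synergy or a larger combined dose could make it better anywhere. Outside New Brunswick I'd test it against the usual lure first.

Do I have a reason to keep frontalin? I don't need predators, and there are no older counts to match. I'll allow time to sort out eastern larch beetles and rewrite the order: racemic MCOL and racemic seudenol at 2 to 4 mg/day apiece, plus spruce terpenes at 120 to 130 mg/day, all at 25°C.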